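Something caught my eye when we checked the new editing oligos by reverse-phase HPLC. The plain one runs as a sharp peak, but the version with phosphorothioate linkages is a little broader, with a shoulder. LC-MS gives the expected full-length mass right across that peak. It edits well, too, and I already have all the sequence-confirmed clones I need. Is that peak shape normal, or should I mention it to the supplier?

Yes, that peak shape is normal for a phosphorothioate oligo, and there's no need to raise it with the supplier.

Each phosphorothioate linkage makes its phosphorus a stereocentre, and standard synthesis produces both configurations. With n linkages you get up to 2ⁿ diastereomers, so four linkages give 16 and six give 64. They have identical masses but slightly different retention on reverse phase, which produces a broader peak, a shoulder or sometimes partial splitting. The plain oligo has no such mixture, so it runs sharp.

Your LC-MS supports this, because the usual impurities would have changed the mass. A missing nucleotide would make the oligo roughly 300 Da lighter, and an oxygen in place of a sulfur would make it 16 Da lighter. You see the expected mass right across the peak, and the oligo has made the right edit.

Keep the chromatogram and spectrum as a reference for future batches, and if you ever purify one yourself, collect the shoulder too, since it is full-length product. You can carry on with your confirmed clones.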